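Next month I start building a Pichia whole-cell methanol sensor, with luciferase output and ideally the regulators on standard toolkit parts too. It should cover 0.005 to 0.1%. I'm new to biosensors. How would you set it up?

I'd start with a single integrated copy of the AOX1 promoter driving luciferase, and let the native regulators do the sensing. Your range is about 1.2 to 25 mM, assuming v/v, which is plausible for this promoter. The main difficulty is that cells consume methanol, so use a MutS (aox1 deletion) host and a short assay. An aox1 aox2 double mutant holds the dose steadier and is worth comparing, though it needs another energy source.

Build with the MoClo Yeast Toolkit plus its Pichia extension, or GoldenPiCS if your neighbours already use it. NanoLuc is my choice for brightness and ATP independence. Firefly is cheaper per well, but use a version without its peroxisomal targeting signal. Confirm copy number, keep three clones, and make a matching GAP promoter strain to reveal samples that inhibit the cells or enzyme.

The regulators to make into parts are Mit1, Prm1 (also called Trm1) and Mxr1. Expect to clone or synthesise them yourself, removing internal sites for your toolkit's enzymes. Leave the genomic MIT1 under its own promoter, which responds to methanol concentration and helps set your dose response. Replacing it with one GAP-driven copy can weaken AOX1 induction, and two can restore growth on methanol without restoring that response.

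Once you have a baseline curve, add the regulators as extra copies, one at a time under weak or moderate promoters, starting with Mit1. Extra activator can raise background as well as signal and may change the curve's shape, so rerun all the standards and judge by slope, detection limit and fold induction. If the low end remains weak, try the DAS1 or DAS2 promoter.

For the assay, grow to mid-log in glycerol, wash twice, and rest for one to two hours in buffered minimal medium with 0.5% sorbitol, which doesn't repress the promoter. Dispense at OD600 0.5 into deep-well plates with a blank and eight standards from 0.001 to 0.3%, in triplicate. Shake at 30 °C, read aliquots in white plates at 2, 4 and 6 hours, and fit a four-parameter logistic curve to the rising part, since induction can fall above about 0.1%. If the top saturates, dilute your samples.

Seal the plates with generous headspace, because methanol vapour induces neighbouring wells. Also run each real sample with a known methanol spike, since glucose or ethanol can repress the promoter and give false negatives.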